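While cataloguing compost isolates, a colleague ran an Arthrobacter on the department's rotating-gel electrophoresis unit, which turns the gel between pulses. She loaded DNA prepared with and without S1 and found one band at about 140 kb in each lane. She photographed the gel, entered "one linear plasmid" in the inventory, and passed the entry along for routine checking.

Review: The entry should read "at least one plasmid, possibly linear". On this apparatus too, a similarly sized circle could remain in the untreated well and merge with the visible band after S1. Sequence the isolate and probe each replicon separately on a blot of both lanes, including the wells. A hidden circle's signal will move from well to band.

Topology is also unsettled, because some circles migrate without treatment. Make a single restriction cut far from the presumed ends. Two shorter fragments support linearity, while one full-length fragment indicates a circle.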